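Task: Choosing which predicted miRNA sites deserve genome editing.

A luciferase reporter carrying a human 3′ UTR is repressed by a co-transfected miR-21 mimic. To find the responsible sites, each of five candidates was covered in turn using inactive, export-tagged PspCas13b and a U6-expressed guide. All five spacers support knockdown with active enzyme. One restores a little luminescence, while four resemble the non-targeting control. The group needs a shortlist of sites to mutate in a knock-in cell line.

A quick shortlist would discard four sites as nonfunctional when they may never have been adequately covered. Shielding happens in the cytoplasm, whereas U6 guides are mostly held in the nucleus, even with export-tagged Cas13b. Successful cleavage validates a spacer but does not show that enough complex is present to keep a miRNA away.

Repeat the screen with capped, exported guides before choosing:

1. Clone each 30-nucleotide spacer, followed by its direct repeat, behind the human U1 promoter (about 400 bp), starting transcription on adenosine.
2. Remove all of the snRNA body, including stem-loop 4 and the Sm re-import signal.
3. Preserve the native downstream stretch of about ten nucleotides and the U1 3′ box.
4. Test U1 and U6 versions with the same inactive protein, normalising each to its own non-targeting guide.

Prioritise sites whose U1 guides relieve repression, and treat remaining negatives as unresolved. Protection from endogenous miRNAs has not been established with this design, so check shortlisted sites by mutating their seed matches in the reporter before making the cell line.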